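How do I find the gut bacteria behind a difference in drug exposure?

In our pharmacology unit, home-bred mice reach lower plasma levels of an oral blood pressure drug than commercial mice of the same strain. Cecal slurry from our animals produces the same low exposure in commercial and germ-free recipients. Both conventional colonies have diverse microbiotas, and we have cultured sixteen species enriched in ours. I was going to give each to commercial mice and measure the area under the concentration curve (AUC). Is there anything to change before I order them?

Change the recipients to home-bred mice whose low exposure has been abolished by an antibiotic. Slurry works as a complete community, but one species may depend on neighbors that neither commercial nor germ-free mice have. You could discard the very organism you want. Your own animals may retain or regrow those neighbors after treatment.

First, find an antibiotic that removes the AUC difference and depletes your candidates while sparing other residents. Two weeks of vancomycin at 0.25 g/L in drinking water is a starting point. Check by sequencing, because killing the partners could conceal a driver. Make sure AUC stays high after withdrawal through the day you would finish sampling.

Next, withdraw the antibiotic and give each group one isolate daily for eight days. Prepare each day's dose by pelleting 10 mL of a 48-hour anaerobic culture and resuspending it in 1 mL of saline. Gavage 200 µL per mouse. Afterward, give the blood pressure drug and measure AUC.

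Your two essential controls are also home-bred: untreated mice given saline and antibiotic-treated mice given saline. A further treated group can receive an unrelated commensal to check specificity, or the sixteen pooled species to check that your collection is adequate.

Test each isolate against the antibiotic-only group. Using AUC values, calculate (isolate − antibiotic-only) / (untreated − antibiotic-only). Zero means no restoration and one means full restoration. Sequence feces to see whether the original community returns too, and do not assume that related species will all work.

Finally, take hits into commercial and germ-free mice to ask whether they act independently. A negative there does not cancel the hit.

The evidence is thin and comes from a different trait. Poor engraftment could also explain failures in other recipients, so track each isolate in feces. If suppression never lasts, use pools and leave-one-out mixtures in commercial mice, leaving single-isolate negatives unresolved.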